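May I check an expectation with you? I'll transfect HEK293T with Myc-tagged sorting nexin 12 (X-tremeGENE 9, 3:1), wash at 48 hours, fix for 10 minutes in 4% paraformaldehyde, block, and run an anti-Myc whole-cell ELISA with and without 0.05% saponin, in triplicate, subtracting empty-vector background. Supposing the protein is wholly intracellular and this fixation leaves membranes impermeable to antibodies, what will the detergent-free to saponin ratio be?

Let's write the ratio as Myc signal reachable without detergent divided by Myc signal reachable with saponin, each after background subtraction. With an intracellular protein and sealed membranes, only already damaged cells contribute to the top line.

Could the transfection reagent make cells leaky? An antibody is about 150 kDa and roughly 10 nm across, so it needs a substantial hole. Lipid-induced disturbances reseal in roughly seconds to minutes, whereas we fix 48 hours after adding the reagent. What remains is toxicity, and empty-vector subtraction won't remove genuine Myc signal from dead cells. But a ratio of 0.5 would need about half the accessible antigen to sit in broken cells. In a healthy culture we expect roughly a few percent, and many of those wash away.

Could the bottom line be too small? Saponin at 0.05% is a normal working concentration and should expose a protein on the cytosolic face of endosomes, provided that we keep it in the antibody steps, because its effect is partly reversible. Strong overexpression could saturate the colour reaction and inflate the ratio, but reading within the linear range handles that.

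So we expect a ratio close to zero, roughly 0.1 or less. The detergent-free wells should sit near empty-vector background, while the saponin wells give a strong signal.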